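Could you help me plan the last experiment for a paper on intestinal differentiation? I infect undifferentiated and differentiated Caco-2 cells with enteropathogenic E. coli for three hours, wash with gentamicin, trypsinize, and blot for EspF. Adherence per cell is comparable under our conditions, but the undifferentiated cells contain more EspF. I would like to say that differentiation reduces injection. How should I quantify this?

The usual approach treats protected EspF per adherent bacterium as injection, but trypsin also spares EspF within, or released by, internalized bacteria. Even a mostly extracellular organism can enter one culture several times more readily than another, and adherence plating pools both populations.

1. Grow both cultures on slides and match the blot's medium, inoculum, and timing. Include an earlier sample with intact cell shape.
2. Apply an E. coli surface antibody before permeabilization. Fix, permeabilize, and restain bacteria in another color, also staining EspF and actin.
3. Count bacteria lacking the first color as internal and the rest as external, covering about 150 cells per condition over independent experiments. EspF concentrated around internal bacteria suggests secretion from within.
4. Compare the fold difference in EspF with the fold difference in each count. This comparison decides your claim.

If EspF parallels internal counts, write that differentiated cells have less cell-associated EspF and less internalization. This correlation cannot rule out reduced injection as well. If entry is negligible or comparable, your proposed interpretation remains reasonable.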